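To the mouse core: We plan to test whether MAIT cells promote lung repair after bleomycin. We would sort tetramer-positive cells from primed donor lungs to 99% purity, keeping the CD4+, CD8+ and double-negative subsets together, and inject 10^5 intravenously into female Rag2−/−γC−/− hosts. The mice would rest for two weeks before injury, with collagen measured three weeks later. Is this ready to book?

Your schedule gives a nearly pure population weeks to multiply. Whenever that happens, its starting composition is a poor guide to its final one: rare passengers can become common, and cells targeted early need not stay scarce.

Here the passengers are conventional T cells, which can reach about a tenth of the graft by the day of injury. Any repair they drive would be credited to MAIT cells.

Please add a short course of anti-CD4 and anti-CD8. Although two of your subsets carry these targets, the course clears conventional T cells while leaving eventual lung MAIT frequency and subset proportions largely unchanged. Nobody knows why.

We would give 0.1 mg of each intraperitoneally on day 2 and again on day 5 or 6, then stop, keeping bleomycin at day 14 or later. Book a treated-versus-untreated pilot first, and include hosts given antibody but no cells in the collagen comparison.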